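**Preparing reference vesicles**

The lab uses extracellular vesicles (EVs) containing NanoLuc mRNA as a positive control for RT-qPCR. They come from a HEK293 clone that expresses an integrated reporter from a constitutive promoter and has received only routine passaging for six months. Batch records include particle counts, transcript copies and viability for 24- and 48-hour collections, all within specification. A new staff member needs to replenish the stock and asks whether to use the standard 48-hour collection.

Use the standard collection. Early harvesting becomes important after a round of plasmid nanoelectroporation, when EV mRNA can peak at around 8 hours and drop while expression and particle release are still high. This clone expresses an integrated gene continuously and receives no pulse, so there is no poration response to catch. Its records already support 48 hours.

1. Seed at the established density, because comparable cultures make batches more consistent.
2. Rinse the cells and add EV collection medium. The rinse removes serum particles, and the discarded growth medium holds no special burst of cargo.
3. Collect after 48 hours and check viability, since dying cells release debris and RNA that contaminate the preparation.
4. Clear the medium and isolate small EVs by size exclusion to remove most soluble protein.
5. Count particles and quantify DNase-treated RNA. Include a control without reverse transcriptase, because DNA from the integrated reporter could also amplify.
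6. Compare copies per particle with the usual specification, then freeze passing material in single-use aliquots to avoid repeated thawing.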